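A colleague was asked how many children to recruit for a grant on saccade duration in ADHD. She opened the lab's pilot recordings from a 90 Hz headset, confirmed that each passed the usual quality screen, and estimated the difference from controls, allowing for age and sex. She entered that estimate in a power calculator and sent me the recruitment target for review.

These durations come from runs of about five samples, which tracking dropouts can cut short. If children with ADHD had more dropouts, her effect could be inflated and her target too low, even with losses mostly under 1%.

I asked her to check that the groups' losses overlap, add each child's percent invalid samples to her regression as a continuous covariate, and report power under both fits. This applies even if ADHD produces the dropouts, because their effect is mismeasurement. Adjustment can also remove real signal, but the grant should budget for detecting the adjusted difference.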